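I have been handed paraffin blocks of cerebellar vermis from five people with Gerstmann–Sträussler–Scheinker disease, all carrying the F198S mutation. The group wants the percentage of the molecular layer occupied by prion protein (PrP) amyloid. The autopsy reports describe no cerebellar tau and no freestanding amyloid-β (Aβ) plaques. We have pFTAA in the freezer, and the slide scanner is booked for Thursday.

Most people would threshold pFTAA and, with no tau present, call everything bright PrP. But F198S cores can stay dark with pFTAA or HS-84 while a rim, probably co-deposited Aβ, glows. I could miss essentially all the core area and measure another protein. Success on A117V plaques gives me no assurance.

I will therefore default to thioflavin S. For each person, I will stain neighbouring sections with thioflavin S, pFTAA, an Aβ antibody and a mid-region PrP antibody, since terminal antibodies miss cores. Formic acid stays off the dye sections, and known pFTAA-positive tissue joins the run.

I will locate thioflavin-positive, PrP-positive cores first, then score pFTAA in cores and rims separately. Thioflavin S binds Aβ too, so I must check my masks against both immunostains and trim away Aβ rims. Load is 100 × confirmed core area / sampled tissue area. Total PrP area includes diffuse deposits and gets its own column.

The evidence for dark cores is thin and qualitative, so these matched sections will decide whether pFTAA is usable here.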